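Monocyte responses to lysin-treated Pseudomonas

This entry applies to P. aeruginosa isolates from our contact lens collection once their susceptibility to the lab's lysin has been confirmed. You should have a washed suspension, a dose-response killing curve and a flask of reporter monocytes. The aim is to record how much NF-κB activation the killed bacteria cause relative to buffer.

1. Choose a treatment that leaves no colonies, since survivors can kill monocytes.
2. Keep the main sample unfiltered, including some unspun lysate. Filtration can abolish activity, possibly by trapping debris aggregated by lysin.
3. Confirm killing by plating 100 µL per fraction after neutralizing the enzyme. Accept only plates without growth after at least overnight incubation at 37°C.
4. Assay the resuspended samples beside a matched 0.22 µm filtrate, with effective antibiotics. Evidence across strains is lacking, so each isolate needs this comparison.
5. Record the less processed sample's value whenever processing lowers activation, to avoid understating it.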